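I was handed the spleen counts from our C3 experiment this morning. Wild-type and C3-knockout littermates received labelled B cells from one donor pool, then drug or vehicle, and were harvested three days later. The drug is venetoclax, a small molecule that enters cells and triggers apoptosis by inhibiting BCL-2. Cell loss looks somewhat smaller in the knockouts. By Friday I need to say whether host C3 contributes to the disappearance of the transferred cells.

Does each genotype effectively receive the same treatment? I would doubt that for something like protein A, which must first form complexes with circulating IgG. A lifelong immune knockout can have different antibody amounts or subclasses, so a weaker response might just mean poorer complexes. In that case I would give both genotypes one batch of polyclonal IgG before crediting C3.

Venetoclax, however, binds its target inside the cell and needs no antibody to act. There are no IgG complexes to equalise, and supplemented groups would spend mice for nothing. The four existing groups are the right design.

I will calculate each treated mouse's depletion as 1 − (its labelled-cell recovery / mean vehicle recovery for its genotype). That allows for any baseline difference in engraftment. Then I will estimate the wild-type minus knockout gap, bootstrapping mice within all four groups for a confidence interval.

If the interval lies clearly above zero, I will report evidence that host C3 contributes to cell loss. If it spans zero, I will say how large a contribution remains compatible with the counts.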